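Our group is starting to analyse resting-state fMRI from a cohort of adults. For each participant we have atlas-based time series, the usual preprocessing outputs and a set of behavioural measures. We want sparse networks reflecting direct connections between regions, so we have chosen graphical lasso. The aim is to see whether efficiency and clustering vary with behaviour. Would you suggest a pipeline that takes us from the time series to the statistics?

Most people would first drop the global signal into the model as another series, trusting partial correlation to control for shared artefact. Expect that to do nothing for head motion. Your metrics will still vary with movement at roughly 5–25% density, with the dependence fading only as graphs get denser.

Begin by regressing out drift, white matter, cerebrospinal fluid and the 24 motion regressors. Next comes the decisive step: regress every regional series on the global signal plus an intercept, and use the residuals as the lasso's input. Carry along a second branch without global regression, as it can bias group comparisons.

In both branches, choose individual penalties that give everyone equal densities over about 2–50%. Correlate each metric with mean framewise displacement throughout that range, and bootstrap the difference between branches using the same resampled participants. The benefit is not well established outside young adults, so this tells you whether you obtained it.

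Then test behaviour with mean displacement and each person's average pairwise correlation as covariates, remembering that they may also absorb real behavioural effects.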